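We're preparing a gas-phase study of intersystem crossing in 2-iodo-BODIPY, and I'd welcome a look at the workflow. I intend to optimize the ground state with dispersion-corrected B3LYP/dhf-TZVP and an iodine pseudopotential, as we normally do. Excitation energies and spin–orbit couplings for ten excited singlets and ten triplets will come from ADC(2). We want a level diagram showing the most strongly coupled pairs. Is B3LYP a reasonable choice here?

Yes, it is. B3LYP causes trouble in core-iodinated BODIPYs when it supplies the excited states for a crossing model. It then gives convincing bright singlets while setting the iodine (n,π*) states, which carry strong spin–orbit coupling, more than 1 eV too low. The fault lies in its treatment of charge-transfer excitations.

In your workflow, every excitation energy and coupling comes from ADC(2). B3LYP supplies only the ground-state geometry, a job it is suited to, so its charge-transfer error never enters the diagram. You can keep the plan as written.

1. Optimize the molecule with your usual B3LYP settings, including the dispersion correction and pseudopotential you describe.

2. Run the twenty excited states with ADC(2) at that geometry, and evaluate the spin–orbit couplings between them.

3. Draw the singlets and triplets in two columns, label each level by its orbital character, and connect the pairs with the largest couplings.

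Go ahead and submit the B3LYP optimization, then pass its geometry directly to ADC(2).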